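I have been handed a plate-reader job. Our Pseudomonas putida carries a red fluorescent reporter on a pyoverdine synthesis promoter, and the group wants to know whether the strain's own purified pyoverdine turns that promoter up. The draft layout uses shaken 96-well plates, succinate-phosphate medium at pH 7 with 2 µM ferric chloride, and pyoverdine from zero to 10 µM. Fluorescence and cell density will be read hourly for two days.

My untreated wells need to stay dark. On that ferric chloride they will probably be iron-limited and glowing, so pyoverdine, by delivering iron, could look inhibitory even if it induces. I'll dispense pyoverdine first, letting it catch iron before precipitation, then add freshly dissolved, filtered ferrous sulfate to 2 µM. Despite oxidation in air, this can maintain repression for two days without a chelator. I'll keep ferric wells alongside. The evidence is narrow, so I'll confirm that untreated ferrous wells grow and stay dark, or else titrate to the lowest repressing iron.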